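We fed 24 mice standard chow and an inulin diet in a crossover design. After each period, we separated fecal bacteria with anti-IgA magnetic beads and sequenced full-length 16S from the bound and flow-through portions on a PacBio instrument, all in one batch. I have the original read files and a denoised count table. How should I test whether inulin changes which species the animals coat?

The standard analysis would rarefy everything and compare each mouse with itself, but neither step guarantees protection from unequal original depths. The balance between bound and flow-through reads can change between collections and still affect scores after subsampling. How strongly it does so on your platform needs checking.

Go back to the original totals and compute rel_depth = log2(bound reads / flow-through reads) for each collection. Plot it by diet and period. Then rarefy, remove sparse species, and score the rest as −(log pos − log neg) / (log pos + log neg), where pos and neg are bound and flow-through proportions plus a pseudocount.

Fit score ~ diet + rel_depth + period + (1 | mouse). Test the depth term, control false discoveries across species, and bootstrap whole mice. Present the diet estimates with and without that term.

Inulin might really alter coating and thereby library yield, so compare rel_depth with any cell counts you have. Should the diets occupy nearly separate rel_depth ranges, regression cannot disentangle them, and you should resequence to matched depths.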